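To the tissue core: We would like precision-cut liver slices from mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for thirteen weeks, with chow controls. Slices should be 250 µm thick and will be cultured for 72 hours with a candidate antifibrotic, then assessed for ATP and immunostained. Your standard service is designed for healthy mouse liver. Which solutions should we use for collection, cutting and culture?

Thank you for the details. Our sterile routine protects tissue from the room, the instruments and us. With a diseased donor there is another possible source, the interior of the organ, and anything living there goes into the incubator with the sample.

Cell isolations from CDAHFD livers can be contaminated run after run, even where identically handled chow isolations are clean. Gut bacteria that reached the liver during life are probably responsible. We suspect slices would carry them too, though that needs confirming. Bacterial growth could distort ATP readings and injure the tissue, which you might read as drug toxicity.

For staining, avoid green labels. These livers contain fragile cells, apparently stellate, whose plentiful droplets autofluoresce green even though the organ is fibrotic.

In cell isolation, antibiotics belong in every buffer from digestion onward. Slices have no digestion step, so we suggest starting at collection and continuing through cutting and washing, with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Keep antibiotics in the medium and match the controls. These doses aren't validated for slices and may not sterilise them, so please send one mouse from each group first. We will include a buffer-only well, look for bacteria daily and check viability before booking the rest.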